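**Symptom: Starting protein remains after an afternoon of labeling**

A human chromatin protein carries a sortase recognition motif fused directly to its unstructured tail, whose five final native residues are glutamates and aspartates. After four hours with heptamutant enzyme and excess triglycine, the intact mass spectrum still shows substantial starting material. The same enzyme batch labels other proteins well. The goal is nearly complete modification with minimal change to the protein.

**Likely cause:** The acidic residues bordering the motif may be slowing the enzyme. An unstructured tail makes the site accessible, but its local sequence still affects the reaction.

**Remedy:** Reclone with one glycine between the native tail and the motif, leaving the usual downstream glycine in place. Expect most substrate to convert over about four hours at room temperature. Where speed outweighs sequence fidelity, a ten-residue glycine-serine spacer can bring this down to tens of minutes. Avoid short, cold incubations.

**Verification:** Sample a trial reaction each half hour for four hours, using the final labeling partner at its working concentration. Express the deconvoluted product area as a fraction of product plus substrate plus hydrolyzed protein, including each species' solvent adducts. End the reaction when product stops accumulating. Check the result against native protein by spectroscopy or an activity assay.

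**Limits:** This behavior is documented in few proteins, and the role of charge itself is unproven. Running the old and new constructs side by side will show whether the spacer helps yours.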